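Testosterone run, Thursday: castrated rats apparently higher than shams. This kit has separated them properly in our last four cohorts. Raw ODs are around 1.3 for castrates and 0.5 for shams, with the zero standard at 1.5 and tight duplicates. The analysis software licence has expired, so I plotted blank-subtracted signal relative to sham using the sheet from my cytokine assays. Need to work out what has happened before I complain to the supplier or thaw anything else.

Your assay looks fine, and the cytokine sheet has reversed the interpretation. Testosterone ELISAs are competitive, so more hormone gives less colour, whereas cytokine sandwich assays give more. Before blank correction, your castrates are at about 87% of the zero standard (1.3/1.5), meaning little testosterone, and your shams are at about 33% (0.5/1.5), meaning much more.

You can recover the results from Thursday's readings:

- Subtract the non-specific binding wells, or the blank specified in the kit insert. Do not subtract the zero standard, which is your maximum signal (B0).
- Fit the standards with a four-parameter logistic curve, using OD or B/B0 against concentration. MyAssays online or the drc package in R will do this free.
- Interpolate each sample, apply any dilution factor, and only then express the results relative to sham, since OD ratios are not concentration ratios.

For a quick confirmation, look at the raw standards, whose ODs should fall as concentration rises. Some castrates may have a higher OD than your lowest non-zero standard, which is expected after castration. Report those as below the quantification limit rather than extrapolating.

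There is no need to thaw anything or contact the supplier. Before using the new analysis routinely, put one earlier cohort's raw data through it and check that it matches the old software.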